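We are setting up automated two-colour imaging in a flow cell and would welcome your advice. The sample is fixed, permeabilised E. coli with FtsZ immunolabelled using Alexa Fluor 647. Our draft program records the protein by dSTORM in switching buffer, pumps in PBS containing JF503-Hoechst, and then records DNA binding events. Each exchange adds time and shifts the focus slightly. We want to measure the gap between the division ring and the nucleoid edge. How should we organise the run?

The customary plan flushes out thiol before PAINT to avoid dark states, but that exchange leaves your DNA probe dimmer. JF503-Hoechst needs no switching chemistry, yet it yields roughly twice the signal in Tris with cysteamine (MEA) as in PBS, and its binding events stay about as long.

Fill one reservoir with fresh 100 mM Tris, 100 mM MEA and 10 mM NaCl, titrated to pH 8.0 once everything has dissolved. This also supports Alexa Fluor 647 dSTORM, without an oxygen scavenger. Include 400 pM probe, going towards 800 pM only while spots remain isolated.

Record the far-red channel first. Then, without pumping, take 10,000–15,000 DNA frames in HILO at 20–30 ms and 1–5 kW/cm². Register the channels with beads.

Use the pump once for validation, viewing the same cells in each buffer at matched settings with three or more washes between. Look for higher photons per frame and better nearest-neighbour precision in unmerged localisations. Shorter events or a falling localisation rate would need investigating. If neither appears, merge consecutive localisations and measure your gap.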